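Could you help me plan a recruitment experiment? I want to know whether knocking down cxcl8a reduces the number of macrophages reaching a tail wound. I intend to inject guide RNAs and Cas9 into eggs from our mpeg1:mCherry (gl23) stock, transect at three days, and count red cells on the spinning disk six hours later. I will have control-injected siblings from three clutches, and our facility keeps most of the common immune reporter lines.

What stands out is that gl23 is your only label at six hours, when neutrophil recruitment peaks. This line marks some neutrophils too, and they can add roughly a third to an apparent macrophage count. Since Cxcl8a attracts neutrophils, your knockdown could lower the red count without affecting a single macrophage. Better resolution or a nuclear label would leave that problem intact.

1. Obtain your eggs from a cross of gl23 to mpx:GFP (i114), and select larvae showing both colors. This is the change that matters most.
2. Save some siblings with each transgene alone. Use them to choose thresholds and test for bleed-through.
3. At six hours, capture red and green stacks from one surface of the tail to the other.
4. Draw the same region in every fish, from the tip of the caudal vascular loop to the wound.
5. Go through the optical sections, marking cells as red-only (R), green-only (G) or double-positive (D). Accept D only when both signals fill the same cell. Count superimposed cells separately, and put red cells holding green fragments in R.
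6. For each larva, report R as macrophages and G + D as neutrophils. Compare R between groups, accounting for clutch.
7. Give D/(R + G + D) for knockdowns and controls separately. D/R tells you how much red-only imaging would have overcounted.
8. Film a few wounds briefly. The D cells should look rounder, move faster and wander less than the R cells.
9. If R does fall, verify the effect in a csf1r reporter line, leaving out pigment cells.

In controls, expect D to be around a seventh of all labeled cells, but do not use that as a correction factor. It has not been widely replicated, and overlap can be far smaller with the colors swapped or with other injuries. Whether these neutrophils express native mpeg1 is unsettled, and they have no demonstrated special function.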